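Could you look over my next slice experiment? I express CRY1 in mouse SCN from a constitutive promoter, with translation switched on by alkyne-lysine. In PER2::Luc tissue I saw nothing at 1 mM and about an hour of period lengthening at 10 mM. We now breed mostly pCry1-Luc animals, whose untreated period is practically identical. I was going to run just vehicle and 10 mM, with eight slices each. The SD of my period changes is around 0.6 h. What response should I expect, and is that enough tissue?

Expect roughly two hours at 10 mM, and put 1 mM back in, because it may well give a clear effect. Your old reporter attaches luciferase to PER2, which binds the protein you are inducing. The new one leaves PER2 native and appears more sensitive to added CRY1. Matching baselines do not tell you that the responses will match.

1. Move your predictions. Add 0.7–1 h to your old effects between 1 and 10 mM. That gives just under an hour at the bottom and up to about double at the top. Multiplying would wrongly leave your low-dose prediction at zero.

2. Size the groups for 1 mM, using a cautious effect of 0.6 h. For two comparisons with vehicle at 80% power, n ≈ 19 × (SD/effect)² + 1. Your SD gives 20 slices per group.

3. Protect the high-dose arm. Amplitude may drop by about half, and some slices may have no measurable period. Add 25%, making 25 slices at 10 mM, and report exclusions by dose. Include 5 mM as a descriptive intermediate group in case the top dose damps badly.

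4. Pilot before committing those animals. Record both lines side by side with a single virus batch, then update the effect and SD. An SD near 1 h would nearly triple the requirement.

5. Verify that the clock has slowed. Lengthening should last several cycles, reverse on washout, and appear in an independent signal, such as calcium, from the same slices. A constant reporter lag moves the peaks but cannot change their steady spacing.

The pilot matters because support for these estimates is thin. Altered PER2–CRY1 binding is an untested explanation, and the lines may differ in other ways. Some of the damping could also reflect CRY1 repressing the reporter directly. Recalibrate if you change tissue or perturbation.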